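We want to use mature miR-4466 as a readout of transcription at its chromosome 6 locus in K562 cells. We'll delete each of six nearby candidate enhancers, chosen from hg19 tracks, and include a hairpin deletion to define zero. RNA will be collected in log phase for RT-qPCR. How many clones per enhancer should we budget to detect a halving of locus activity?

That calculation treats every copy of a short molecule as coming from one place, on the authority of a reference with gaps. Contributions from unmapped places would create a floor under the measurement, shrinking the change you can observe.

Here the possible contributor is ribosomal DNA, which is mostly absent from hg19 and transcribes a sequence matching miR-4466. If it supplied, say, 80% of the mature pool, halving your locus would lower the total by just 10%. You would budget too few clones and overlook real enhancers, while defining the hairpin deletion as zero would conceal the reason.

Settle the replicate number after testing whether the annotated locus is the sole source. Results across labs are inconsistent, and transcription alone doesn't decide it: miR-1275 has a ribosomal match too, but its signal can disappear with its annotated gene in MCF-7 cells.

Identify candidate sources by searching the mature sequence against a telomere-to-telomere assembly. Make the hairpin deletions first, sequence them, and compare their mature RNA with parental cells and a synthetic blank lacking the target. If a fraction f survives, power the experiment for a fractional drop of about (1 − f)/2, using your clone-to-clone variance. If most survives, switch to a precursor assay specific to the chromosome 6 flanks.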